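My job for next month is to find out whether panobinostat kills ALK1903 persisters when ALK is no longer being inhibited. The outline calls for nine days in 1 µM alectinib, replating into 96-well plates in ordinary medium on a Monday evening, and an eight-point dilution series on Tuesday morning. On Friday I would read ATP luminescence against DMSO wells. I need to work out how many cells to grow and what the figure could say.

Tuesday is too early for the claim I have been asked to test. These persisters still have low phospho-ALK a day out of alectinib, and it comes back by around two weeks. Even a beautiful curve would come from cells dosed with their target suppressed. I cannot count on extra washes, since it is unknown whether leftover drug or the persister state is responsible.

So I need cells for lysates as well as luminescence. I will seed spare DMSO wells in a larger format at matching density, enough for Tuesday and Friday. I also need untreated parental cells as my active reference and persisters that stay in alectinib as my suppressed one.

On Tuesday I will lyse all three as the panobinostat goes on, then compare phospho-ALK over total ALK on one membrane. Our phospho-ERK antibody is tempting, but ERK and AKT both remain on in these persisters while ALK is off, so either would falsely reassure me.

I expect the washed cells to read low, which means blotting Friday's samples too. The legend will then say that cells were treated in inhibitor-free medium, with ALK phosphorylation still low at dosing. Only a near-parental signal would justify the stronger wording.

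That leaves the actual question. My first try will be extra flasks sampled 0, 1, 3, 7 and 15 days after withdrawal. At the earliest recovery I will run panobinostat with and without alectinib. I must also run alectinib alone against parental cells. Persisters regrown for about two and a half months are sensitive again, and tolerance could go much sooner.

If it has gone, I will say the result no longer concerns persisters. If it holds and killing needs alectinib, I will report dependence on ALK suppression. If it holds and panobinostat works alone, I will write "without concurrent ALK inhibition".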